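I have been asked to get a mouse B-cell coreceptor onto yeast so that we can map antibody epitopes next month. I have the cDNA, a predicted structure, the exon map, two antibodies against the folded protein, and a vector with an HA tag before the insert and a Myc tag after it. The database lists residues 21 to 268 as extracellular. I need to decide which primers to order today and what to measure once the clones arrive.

The usual move is to clone 21 to 268, but that range only tells me what sits outside the membrane. In the model, the fold ends near 255, at an exon junction, and the remainder is mostly hydrophobic. A tail like that could dim both HA and Myc and leave antibody binding near background, and I might wrongly blame the fold.

I will order primers for both endpoints, after checking that the shorter version loses no structural cysteine or needed epitope. Neither gets the native signal peptide, which can do similar damage. I will run three independent inductions, set voltages on a well-displayed control because the long version may be faint, and measure both tags and both antibodies. Dividing each geometric mean by the short version's value will show what the tail costs. The precedent is only one protein, so I need those ratios.

I will confirm that heating cells for ten minutes at 45 to 75 °C reduces binding, then keep the better construct. Only if that one still binds poorly will I consider stabilizing mutations.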